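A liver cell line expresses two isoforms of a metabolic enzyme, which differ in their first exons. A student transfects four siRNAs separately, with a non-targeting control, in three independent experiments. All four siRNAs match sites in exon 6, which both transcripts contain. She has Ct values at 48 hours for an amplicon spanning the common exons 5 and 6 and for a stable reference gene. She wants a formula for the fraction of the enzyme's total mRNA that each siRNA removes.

Most people would reach for 2^(−ΔΔCt) on the shared amplicon, and here that is correct. More is needed when an siRNA matches only one isoform, because the unmatched isoforms often rise or fall too and cannot be assumed to stay at control levels. These siRNAs match exon 6 in both transcripts. There is no unmatched isoform, and the question concerns the total, so the ordinary derivation applies.

1. Begin with amplification. If the product doubles each cycle, N starting copies become N × 2^c after c cycles. Confirm with a dilution series that both primer pairs come close to doubling.

2. The instrument records Ct when the product reaches a threshold amount Q. Thus Q = N × 2^Ct, and N = Q × 2^(−Ct). Both isoforms give the same amplicon, so N counts them together.

3. Divide by the reference gene's starting amount to cancel differences in input. The normalized level is K × 2^(−ΔCt), where ΔCt is the enzyme's Ct minus the reference Ct, and K is a constant for this pair of assays.

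4. Divide the treated sample's normalized level by that of the non-targeting control from the same experiment. K cancels, leaving R = 2^(−ΔΔCt), where ΔΔCt is the treated ΔCt minus the control ΔCt.

5. Since R is the fraction remaining, the fraction removed is 1 − R. For example, a ΔΔCt of 2 would mean that a quarter remains and three quarters has been removed.

6. For each siRNA, average ΔΔCt over the three experiments and calculate its confidence interval on that scale. Then convert the mean and the interval's limits to fractions removed.

The student can report these values as whole-gene mRNA knockdown and use them to choose her most effective siRNAs.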